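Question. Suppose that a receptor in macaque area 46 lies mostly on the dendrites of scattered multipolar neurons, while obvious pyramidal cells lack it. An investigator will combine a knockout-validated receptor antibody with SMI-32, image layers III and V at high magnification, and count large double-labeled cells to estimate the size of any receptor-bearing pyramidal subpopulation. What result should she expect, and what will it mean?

Model answer. Most readers would first doubt the receptor antibody, but its knockout validation answers that objection. The weaker link is that membership of a class is inferred from one stain.

Different kinds of cell often share a feature once thought to distinguish them, so a count based on it sweeps in outsiders. In larval fly brains, fluorescence meant to flag mutant lineages also appears in nonmutant ones, probably through epigenetic silencing of a repressor, and normal cells get scored as mutants.

In this part of macaque cortex, the outsiders are large multipolar neurons with SMI-32-positive dendrites. They are probably interneurons, although the evidence is limited and gives no frequency. She may therefore obtain a small positive count when the true pyramidal count is zero. Selecting large cells offers little protection, because SMI-32 staining itself increases with size.

Her count will mean only "large SMI-32-positive neurons of undetermined type," and even "putatively pyramidal" would overstate it. She should reconstruct each cell in a confocal stack, distinguishing a pyramidal soma with a dominant dendrite toward the pia from a soma with several similar radiating dendrites. She should then pair the receptor with neurogranin in neighboring sections under identical conditions, where a real pyramidal subpopulation should show up again. If the cells are multipolar and neurogranin overlap is absent, she should report "multipolar neurons, probably interneurons."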